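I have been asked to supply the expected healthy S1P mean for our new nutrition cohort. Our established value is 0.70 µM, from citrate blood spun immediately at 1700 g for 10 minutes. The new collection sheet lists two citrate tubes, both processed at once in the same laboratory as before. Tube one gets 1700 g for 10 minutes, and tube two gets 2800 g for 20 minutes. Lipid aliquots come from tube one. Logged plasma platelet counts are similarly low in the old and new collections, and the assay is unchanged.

Normally I would carry the established mean straight over. The weakness of that habit is that a plasma S1P value depends partly on how the blood was spun, so I should think about whether anything relevant has changed.

A very gentle spin leaves platelets behind and gives a much higher reading. Ten minutes at 1000–2000 g can remove that contribution, although some labs retain many platelets at those settings and nobody knows why. With 2000 g or more for 20 minutes, citrate plasma can creep upward again, perhaps because compressed red cells give up some S1P. Given low platelet counts, I would therefore suspect tube two of reading a little above our reference.

But the lipid aliquots come from tube one. Its anticoagulant, timing, force and duration match the reference, and the counts show comparable platelet removal. Whatever happens in tube two never reaches my measurement. I can do the ordinary transfer.

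First, I will record the matching settings and platelet counts alongside the reference value.

Second, I will apply the same convention for the nominal 10% citrate dilution that we used before.

Third, I will have the samples run with our routine calibrators, internal standard and quality controls.

Fourth, I will enter 0.70 µM as the expected healthy mean, with no multiplier and no bridging experiment.

Finally, I will compare the first healthy participants' results with that value, as I would for any new cohort.

If someone later wants S1P from tube two, I will need to check the difference here, since experience with hard spins is mixed between labs. I would count platelets in fresh paired tubes, calculate exp(mean(ln(tube two/tube one))) with a confidence interval, and scale the mean by it. For the present request, 0.70 µM stands.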